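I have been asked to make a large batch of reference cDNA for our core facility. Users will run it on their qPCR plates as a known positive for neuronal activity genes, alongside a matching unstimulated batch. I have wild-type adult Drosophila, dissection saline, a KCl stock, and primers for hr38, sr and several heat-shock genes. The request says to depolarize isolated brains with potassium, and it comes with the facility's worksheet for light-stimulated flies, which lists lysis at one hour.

If I simply followed the worksheet, I would hand out a positive control that looks nearly negative. An hour suits firing driven by light or heat, but the response to KCl develops more slowly. I should expect only two- to threefold more hr38 by then, and less of a rise in sr. Since the cycle shift is log2(fold change), that means a little over one cycle for my best marker. Users could easily blame their own plates.

So I will plan around 90 minutes. The reason for the delay is unknown, as potassium depolarizes neurons promptly and dissection alone does not account for it.

First, I will ask whether anyone can spare flies expressing ChR2-XXL in all neurons. Stimulating those alive and harvesting at 60 minutes would give a much larger signal. With only wild-type flies, my procedure is as follows.

1. I will make saline with 90 mM KCl, removing as much NaCl, in molar terms, as I add KCl.
2. I will divide brains among KCl, ordinary saline for the same duration, and lysis straight after dissection. Fresh brains alone would not let me separate the effect of potassium from the stress of incubation.
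3. Before making the batch, I will try 60, 90 and 120 minutes in replicate. The evidence for 90 is thin, and the peak could be later.
4. I will keep exposure continuous and lyse as soon as it ends.
5. I will compare the hr38 shift with my replicate scatter, then choose the earliest time at which it is clear and heat-shock genes no longer dominate. If brains are too scarce for a pilot, I will use 90 minutes.

The tube label will state both stimulus and duration. Anyone adding another marker should confirm it with a second stimulus, because different stimuli induce largely different genes. I will also note that this whole-brain mRNA standard does not establish timing for nascent RNA or mammalian cultures, and that its markers can fail in particular cell types.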